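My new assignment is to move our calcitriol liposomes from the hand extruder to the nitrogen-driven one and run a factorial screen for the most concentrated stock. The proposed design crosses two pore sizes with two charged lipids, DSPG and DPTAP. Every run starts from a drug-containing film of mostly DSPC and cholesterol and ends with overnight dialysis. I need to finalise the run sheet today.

Ordinarily I would fix the main lipid and vary the rest, but that would probably leave every run poorly loaded. DSPC with cholesterol retains around 2% of calcitriol, whichever charge it carries. Unsaturated DOPC retains around 60%, with similar size and zeta potential. I will therefore make DOPC the base and keep one DSPC reference. Those figures are not established for our equipment, so I will measure calcitriol by reversed-phase chromatography and calculate retention as 100 × concentration after dialysis / concentration before extrusion, corrected for volume.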